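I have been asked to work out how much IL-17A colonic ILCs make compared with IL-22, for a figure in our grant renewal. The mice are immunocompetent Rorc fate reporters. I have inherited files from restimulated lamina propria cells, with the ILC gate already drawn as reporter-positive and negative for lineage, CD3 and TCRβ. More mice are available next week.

Reading cytokines straight from that gate would be the normal route, but it could credit ILCs with T cell output. αβ T cells carry the reporter, can downregulate CD3 and their receptor together, and may form roughly 40–80% of such a gate. They keep CD5, so I will stain next week's samples with CD5 in its own channel, set the boundary using a fluorescence-minus-one control and each sample's T cells, and measure cytokines only in CD5-negative cells. Rescaling the old percentages cannot tell me which cells made the cytokine.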